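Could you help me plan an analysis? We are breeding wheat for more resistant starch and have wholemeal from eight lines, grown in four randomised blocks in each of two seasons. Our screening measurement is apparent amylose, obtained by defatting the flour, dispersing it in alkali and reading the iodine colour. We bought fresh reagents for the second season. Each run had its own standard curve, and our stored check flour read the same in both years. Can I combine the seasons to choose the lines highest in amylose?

Yes, you can analyse them together as an ordinary two-season trial.

Fresh reagents would worry me if your numbers came from the 16-hour resistant starch digestion. There, a different pancreatic α-amylase lot can double the value for a wheat wholemeal with almost no sign in kit controls or purified starch. The size of the shift varies by flour, so even ratios within a run need confirming on another lot.

Your measurement is iodine colour after dispersal in alkali. It involves no α-amylase, so that problem cannot occur. Your standard curves and stable check flour are the appropriate evidence that the reagent change was harmless. I would proceed as follows.

1. Convert each absorbance using its own run's curve, confirming that it falls within the calibrated range. Use the same dry-weight basis for both years.
2. Average any technical replicates to give one value per plot. The plots are your biological replicates, and counting tubes separately would exaggerate your precision.
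3. Fit a model containing line, season, line-by-season interaction and block within season. Inspect the residuals for unequal spread and check any outliers against the bench records.
4. Look at the interaction before averaging. If the lines behave similarly in both years, report their overall means with confidence intervals. If the leaders change places substantially, show each season and favour lines that do well in both.
5. Compare lines with Tukey-adjusted intervals, and carry forward any leading candidates that you cannot yet separate.
6. Label the trait as apparent amylose. Long amylopectin chains also bind iodine, and the reading is not itself a measurement of resistant starch.

Keep running the check flour as you have been. You have no need to find last year's reagents, calculate a correction or repeat the first season's assays before making your selections.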